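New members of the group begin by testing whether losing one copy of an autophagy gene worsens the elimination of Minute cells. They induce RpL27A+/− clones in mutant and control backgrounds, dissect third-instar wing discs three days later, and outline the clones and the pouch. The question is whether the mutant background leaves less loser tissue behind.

Most people would first pool all discs of each genotype and compare means. However, males have much lower Minute coverage than females, so a male-rich sample can pass for enhanced elimination.

1. **Sex larvae before dissecting, and compare within one sex.** Otherwise the mean, pM + (1 − p)F, moves with the male fraction p, where M and F are the male and female means.
2. **Heat-shock same-sex controls with every batch,** because baseline coverage drifts.
3. **Calculate loser area over pouch area,** which allows for disc size.
4. **Score the apoptotic fraction of losers within 8 µm of winners and in clone centres.** Use full-depth stacks to catch basal corpses. Border death does not detectably differ by sex.
5. **Claim enhanced killing only if border death rises.** Lower coverage alone suggests slower growth.
6. **Test suspected induction bias with neutral clones and autosomal FLP.** The gap should disappear in the former and remain with the latter.

This sex effect rests on one laboratory's work, so confirm it with siblings from one vial.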